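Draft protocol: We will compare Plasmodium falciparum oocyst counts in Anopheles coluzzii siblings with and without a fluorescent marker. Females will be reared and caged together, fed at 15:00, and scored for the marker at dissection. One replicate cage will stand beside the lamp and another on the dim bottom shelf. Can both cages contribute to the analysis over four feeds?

Comments: The replicates live in different surroundings, which would matter if those surroundings also divided the groups being compared. A background effect would then pass for a group difference. In this species, darkness from a few hours before feeding until morning raises oocyst prevalence and intensity, for unknown reasons, despite matched feeding times and similar meals. Compared groups therefore need the same lighting.

Yours have it, because each cage holds both genotypes throughout. The bottom cage may be more infected, but neither genotype is assigned more darkness. Proceed as drafted:

1. Keep engorged females from both cages.
2. Record genotype, cage and feed for each midgut.
3. Model prevalence as binomial and counts as negative binomial, with genotype fixed, and feed and cage random.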